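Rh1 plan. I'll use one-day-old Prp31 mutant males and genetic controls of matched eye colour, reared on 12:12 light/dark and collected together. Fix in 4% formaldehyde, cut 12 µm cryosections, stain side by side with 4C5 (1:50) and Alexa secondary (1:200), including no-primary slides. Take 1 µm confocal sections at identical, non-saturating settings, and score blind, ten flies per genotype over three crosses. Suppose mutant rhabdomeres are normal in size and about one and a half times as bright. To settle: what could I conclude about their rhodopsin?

Rhabdomeres are tightly packed microvilli, so antibody can label their edges better than their cores, and light exposure can shift the pattern. To create a false difference, either effect would have to differ consistently by genotype. Here the rhabdomeres are equal in size and cut open by sectioning, while age, eye pigment, light history and staining are matched. Both effects should therefore be shared, and are unlikely to produce a 50% increase across three crosses.

The reasonable conclusion is that young Prp31 mutants have more Rh1 in their rhabdomeres. Report it as about 1.5-fold higher Rh1 immunofluorescence, since brightness tracks protein amount only approximately.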